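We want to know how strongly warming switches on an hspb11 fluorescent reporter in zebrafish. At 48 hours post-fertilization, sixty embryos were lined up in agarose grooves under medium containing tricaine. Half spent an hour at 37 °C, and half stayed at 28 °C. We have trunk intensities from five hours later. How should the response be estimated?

Start from how the signal arises. Warming provokes muscle hyperactivity, and that activity, more than temperature itself, appears to drive this reporter. As a rough model, write fluorescence as F = B + kA, where B is baseline, A is extra activity during heating, and k is a positive constant.

Controls give B, so fold induction is 1 + kA/B. Tricaine pushes A toward zero, making the ratio about one however large k is. These intensities therefore cannot reveal the normal response. Anesthesia at imaging is acceptable because the fluorescent protein has already accumulated.

The design follows directly:

1. Prepare heated and unheated groups, each with and without 640 μM tricaine for that hour, using 20–30 embryos apiece.
2. Check that warming increases movement in drug-free embryos.
3. Immobilize for trunk imaging 4–5 hours later.
4. Divide the heated mean by the unheated mean within each anesthetic condition.

The drug-free ratio is your estimate, and the other should approach one. The model is provisional, since tricaine could have other effects. Test it with an independent means of paralysis.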